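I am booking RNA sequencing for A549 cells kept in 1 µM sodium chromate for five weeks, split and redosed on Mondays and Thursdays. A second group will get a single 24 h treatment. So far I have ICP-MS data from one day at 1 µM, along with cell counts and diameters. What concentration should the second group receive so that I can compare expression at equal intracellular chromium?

Pencil in 0.35 µM, but measure the chronic cells before committing any sequencing money. Under this schedule, their chromium can stabilise at roughly one third of the one-day level, although they are redosed and grow less. Raising the acute dose to allow for weeks of accumulation would leave you confusing a burden effect with a duration effect.

1. Carry pilot flasks for two weeks, checking weekly that chromium has levelled off. Always harvest at the same density, medium volume and interval after dosing.
2. Convert diameters to volumes, and calculate burden as chromium amount / (cell count × mean cell volume). Remove untreated background from each value.
3. Multiply 1 µM by the ratio of chronic burden to your one-day burden.
4. Surround that estimate with 24 h treatments, such as 0.1, 0.2, 0.35, 0.5 and 1 µM, harvested at the chronic density. Interpolate the matching dose.
5. Assay sister flasks from both groups when you collect RNA.

The provisional dose has a narrow evidence base and assumes that uptake stays proportional below 1 µM. Your dose series will test that assumption.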